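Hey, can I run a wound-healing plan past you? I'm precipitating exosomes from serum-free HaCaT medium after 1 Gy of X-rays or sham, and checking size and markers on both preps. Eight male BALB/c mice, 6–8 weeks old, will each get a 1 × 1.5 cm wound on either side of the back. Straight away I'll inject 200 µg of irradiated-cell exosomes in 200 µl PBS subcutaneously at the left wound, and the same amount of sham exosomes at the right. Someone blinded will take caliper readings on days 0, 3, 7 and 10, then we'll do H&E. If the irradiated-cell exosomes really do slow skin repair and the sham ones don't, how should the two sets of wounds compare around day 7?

The first thing I wonder is whether exosomes from the left wound could reach the right, since both are on one small back. Some will drain into lymph and blood, and 200 µl spreads noticeably under loose mouse skin. But erasing the difference would require the right wound to receive a comparably effective dose. A subcutaneous depot exposes nearby tissue most strongly, while vesicles reaching the circulation are diluted and largely cleared by the liver and spleen. With an intact skin bridge and injections on the outer margins, I expect crossover to be small. It would also narrow a real difference rather than reverse it.

I also think about contraction, which accounts for much of the closure in unsplinted mouse wounds. An effect confined to epithelial migration could look modest by caliper. Still, wounds of 1.5 square centimetres should remain open at day 7, and slower fibroblast activity would delay contraction too. The H&E provides a separate look at epithelial coverage, so this affects the size and interpretation of the gap more than its direction.

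Finally, precipitation carries over polymer and soluble protein. Both sides receive the same amount of identically prepared material, so polymer shouldn't favour either one. Co-precipitated factors matter for attributing the effect specifically to exosomes, but they don't alter the prediction you are asking about.

If your premise holds, I expect the left wounds, given irradiated-cell exosomes, to be larger around day 7, with a greater percentage of their day 0 area still open than the right wounds in the same mice. Both sets should be shrinking, with the left lagging, and the gap may narrow by day 10. Histology then should show less complete re-epithelialization and probably less mature repair tissue on the left.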